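A protease mutant that cannot undergo activation cleavage can look dead with a soluble partner yet work when that partner is coexpressed. The membrane protease matriptase shows this in overexpressing HEK293 cells carrying a reporter for the protease-activated receptor PAR-2. A soluble form of its partner protease, prostasin, stimulates signaling with wildtype matriptase but not with R614Q, a mutant locked in the uncleaved, or zymogen, form. With coexpressed active, membrane-anchored prostasin and the inhibitor HAI-1, R614Q does signal. Adding soluble protein and reading silence as proof that matriptase must be cleaved to function therefore gives the wrong answer.

The mistake is easy to make because the wildtype control works. That control shows that the prostasin preparation stimulates a cleavable enzyme, but it does not show that the same stimulus suits a zymogen. An activation-site mutant keeps its catalytic residues, so it cannot be assumed to be inactive. One possible reason for the difference is that the zymogen needs prostasin anchored in the membrane. Another is that it needs the sustained supply that coexpression provides.

A workable way to detect its activity, whichever reason holds, is to cotransfect full-length, active prostasin with its membrane anchor intact. In a 24-well plate, 100 ng each of prostasin, matriptase, HAI-1 and PAR-2 plasmids per well works with 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. Keep HAI-1 constant, and include catalytically dead S805A matriptase, inactive S238A prostasin and each protease alone, all of which stay near background in this HEK293 assay. You give up control of dose and timing, and induction is modest.

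To check an existing soluble assay, compare your mutant with soluble versus cotransfected prostasin on one plate with equal HAI-1, each against matching wells without matriptase. Signal only with cotransfection means that your soluble assay misses real activity.

Do not read a positive result as full wildtype function. R614Q signals about as well as wildtype in the cotransfection assay, but weak induction and HAI-1, which inhibits cleaved matriptase but appears to spare the zymogen, could hide a difference. In fibroblasts, R614Q supports PAR-2 cleavage with coexpressed active prostasin but not without it, whereas wildtype needs no added prostasin.

Soluble prostasin remains fine for wildtype matriptase in HEK293 cells. Whether the false negative extends to other activation-site mutants, doses or cell types isn't established, so do not assume that they are exempt. By default, test matriptase activation-site mutants with coexpressed active prostasin and HAI-1, and do not conclude that cleavage is required from silence with soluble protein alone.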